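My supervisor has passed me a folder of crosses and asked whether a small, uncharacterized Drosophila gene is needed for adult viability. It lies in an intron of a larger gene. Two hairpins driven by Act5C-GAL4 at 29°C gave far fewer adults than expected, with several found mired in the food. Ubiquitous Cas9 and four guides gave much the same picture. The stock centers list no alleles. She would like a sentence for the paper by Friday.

I should write, "These reagents reduced adult recovery, but a requirement for the gene remains unconfirmed," and start making nulls. Mired flies are a generic sign of sickness. The hairpins could be toxic while the cutting disturbs the surrounding gene, and the vials would look alike.

Crossing the guides to nos-GAL4 with UAS-Cas9 should give me germline deletions. I will sequence two independent frameshifts that remove essential coding sequence and check that the host gene is spared. Then I will raise trans-heterozygotes at 29°C, invert the vials before eclosion, and compare mobile and immobile counts with control crosses and Mendelian expectations. Meanwhile, I can try the hairpins at 25°C and 29°C, with and without Dicer-2, beside hairpins against dispensable genes.

Affected nulls, ideally rescued, would justify "required." Normal nulls would send me back to test every reagent in null and wild-type backgrounds, comparing knockdown-to-sibling counts by odds ratio and confidence interval. If nulls are protected, compensation is plausible. If a reagent still harms them, its effect is an artifact.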